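Measuring carbon monoxide in a mouse organ is meant to show whether a gas-releasing drug has arrived. Yet an effective dose can produce no detectable rise, probably because the assay also counts a large, variable natural store. In general, a change in one fraction becomes hard to see when it is totalled with much that stays constant.

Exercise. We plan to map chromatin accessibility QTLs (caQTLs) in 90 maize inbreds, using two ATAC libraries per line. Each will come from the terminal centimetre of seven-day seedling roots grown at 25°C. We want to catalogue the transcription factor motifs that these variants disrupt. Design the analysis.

Solution. A root tip is also a total, combining epidermis, cortex, vascular cells and more. Variants affecting an epidermal factor resemble the added gas, while unrelated caQTLs and idle motif matches resemble the natural store. Pooling hides such factors in fly tissue, so we should suspect that it would shorten the maize catalogue too.

The pharmacologist turns to another readout, but we can divide ours. Obtain single-cell ATAC data from roots of the same age, even from an unrelated line, and define each cell type's accessible regions. Within each set, use Fisher's exact test to ask whether caQTLs alter a motif more often than non-associated SNPs from that same set. Correct across all motifs and sets. Run the pooled test alongside: if dilution matters here, some motifs should emerge only within the sets.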